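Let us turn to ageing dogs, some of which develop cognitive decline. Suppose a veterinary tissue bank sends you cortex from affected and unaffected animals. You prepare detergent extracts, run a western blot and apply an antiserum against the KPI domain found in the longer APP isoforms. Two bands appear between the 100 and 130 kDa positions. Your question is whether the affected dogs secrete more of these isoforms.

Most people would draw one rectangle around both bands and call it secreted APP, but this antibody reports a domain, whether or not the protein has been cleaved. APLP2 has that domain too. In human cortex, anti-KPI can reveal a band around 100 kDa that antibodies to sAPPα and sAPPβ fail to recognise. It could be APLP2 or immature APP. The observation rests on little material, and we cannot assume dogs are the same.

So you find out. Take cleavage-specific antibodies that work in dog, and run a 7.5% gel. Put KPI in one colour and sAPPα in another, with sAPPβ in adjacent lanes. Measure just the KPI band that lines up with the upper sAPPα band, and keep any unmatched lower band out of the total.

Have you now measured secretion? You have not, because your detergent also extracted full-length APP. Cleavage removes only about 5–10 kDa, and glycosylation blurs that difference. You have measured pooled APP-KPI. For secretion, compare the dogs using the upper band from each cleavage-specific antibody.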